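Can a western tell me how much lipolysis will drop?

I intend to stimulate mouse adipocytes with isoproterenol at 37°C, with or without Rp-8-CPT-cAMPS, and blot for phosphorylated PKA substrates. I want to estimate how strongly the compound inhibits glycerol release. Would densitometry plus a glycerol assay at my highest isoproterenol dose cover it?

Best answer: Measure glycerol across the whole dose range, because band intensity need not predict output. In cultured human aortic smooth muscle cells at 20°C, 1 mM of this antagonist lowers PGE2-evoked phosphorylation, yet PGE2 still reaches its usual maximal suppression of histamine-evoked Ca2+ signals. The functional cost is about a threefold loss of sensitivity, which a saturating dose conceals.

Whether warm adipocytes behave that way is unsettled, so start with a check. On sister wells, with and without 1 mM antagonist, compare blots and glycerol release under four conditions: unstimulated, half-maximal isoproterenol, maximal isoproterenol and 8-Br-cAMP dosed to give similar phosphorylation. If bands fade while maximal release holds, your readouts separate too.

Fit the full glycerol curves for their maxima and half-maximal concentrations (EC50). Divide the inhibited EC50 by the control EC50 to get the fold shift. Use that ratio and any change in maximum to describe inhibition of lipolysis, and use densitometry to describe phosphorylation.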